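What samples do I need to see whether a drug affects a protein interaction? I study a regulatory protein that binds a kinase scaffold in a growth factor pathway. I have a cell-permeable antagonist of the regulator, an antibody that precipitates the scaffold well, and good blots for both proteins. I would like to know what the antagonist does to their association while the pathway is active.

The standard design stimulates all the cells and looks for a weaker band with antagonist, but it overlooks the possibility that stimulation removes the regulator on its own. A drug that blocks removal then gives a stronger band than vehicle. Calmodulin and KSR1 illustrate this: EGF separates them quickly, while CGS9343B keeps binding near its resting level and has no effect on it beforehand. Such differences can remain after lysis and hours of immunoprecipitation.

Work in this order, giving the second and third steps priority.

1. Find lysis and wash conditions that retain the complex. For calmodulin, try 1 mM calcium alongside 1 mM EGTA, since chelation can remove the binding you want to measure.
2. Map the response to stimulus alone, for example at 0, 1, 5 and 10 minutes. Select a point where assembly or disassembly is complete.
3. Prepare four samples: vehicle, vehicle plus stimulus, antagonist, and antagonist plus stimulus. Perform at least three independent experiments. The resting pair lets you tell extra baseline binding from prevented release.
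4. Express each lane as R = regulator signal / precipitated scaffold signal, rescaled to make resting vehicle 1. Compare R(stimulated) − R(resting) across treatments. Expect roughly −1 for total release and roughly 0 when it is fully prevented.
5. Rule out changes in viability, protein abundance and resting binding of other partners. Make sure that the receptor still activates, or retention may just reflect an upstream block.
6. Assess signaling by location, using fractions or microscopy. More complex can go with lost membrane signaling even while cytoplasmic signaling continues.

You should not expect this behavior if your stimulus promotes binding or your drug breaks the resting complex. Even the KSR1 example rests on a single antagonist and overexpressing line, and it does not establish direct stabilization. Check your own conclusion with a structurally different inhibitor and native expression levels.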